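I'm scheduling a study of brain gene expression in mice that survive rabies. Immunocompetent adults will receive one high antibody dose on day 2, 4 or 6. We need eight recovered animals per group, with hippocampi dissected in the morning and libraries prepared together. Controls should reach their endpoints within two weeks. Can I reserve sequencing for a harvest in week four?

That date assumes that you can recognise a survivor shortly after a transient intervention. But an infection slowed by a decaying drug can stay quiet for a long time before breaking through, and killing the animal removes your chance to find out.

Some of your healthy donors might be heading for rabies as their antibody runs down. You would then publish the expression pattern of incubating disease as a signature of recovery.

A single dose sometimes only shifts illness later, even in immunocompetent mice whose first scans are clear. Virus can surge two to three weeks after injection, and getting past that point is no guarantee, because deaths can occur five to ten weeks after infection. The picture varies between labs, so establish your own survival curves.

Move the harvest to about four months, monitor throughout, and run viral quantitative RT-PCR on each brain, since healthy survivors can retain viral RNA even then. Expect fewest survivors from day 6, but the ranking may have exceptions, so measure long-term yield for each dosing day before reserving the run.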